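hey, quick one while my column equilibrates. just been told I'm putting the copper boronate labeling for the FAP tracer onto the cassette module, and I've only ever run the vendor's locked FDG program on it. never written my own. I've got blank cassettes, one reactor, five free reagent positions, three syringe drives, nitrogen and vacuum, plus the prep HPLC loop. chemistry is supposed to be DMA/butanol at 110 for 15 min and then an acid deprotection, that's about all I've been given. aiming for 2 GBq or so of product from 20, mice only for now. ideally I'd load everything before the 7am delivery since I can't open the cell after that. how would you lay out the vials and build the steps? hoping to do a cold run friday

I'd keep copper and precursor separate so they tolerate preloading and copper can go in first, and reformulate outside this cell. Assuming tert-butyl or Boc protection, load these:

1. The eluent is 5 mg tetraethylammonium triflate in 1 mL methanol.
2. The copper is 20 µmol Cu(OTf)2(py)4 in 0.4 mL DMA plus 0.4 mL n-butanol, made that morning.
3. The precursor is 10 µmol in 0.4 mL DMA.
4. The acid is provisionally 1 mL of 2 M HCl.
5. The quench is 3 mL of 1 M sodium acetate, provided your loop takes over 5 mL.

Confirm you have sequence-editing access, then build these steps:

1. Trap on a triflate-conditioned QMA, blow dry and elute slowly, ideally in reverse.
2. Dry at 85 °C under nitrogen and vacuum, then cool to near room temperature.
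3. Add copper and 10 mL of air, since oxygen helps. Stir for 5 minutes, which may improve conversion by letting fluoride bind copper first.
4. Add precursor, seal and heat at 110 °C for 15 minutes.
5. Cool, add acid and try 80 °C for 5 minutes.
6. Cool, quench, filter and inject.
7. Send the peak to another shielded station for C18 reformulation into saline with ascorbate.

Give eluent, labeling reagents and acid/quench separate syringes to keep the labeling dry.

On Friday, use real solvents, weigh vials to measure transfer losses and check the copper stays dissolved on standing. Test deprotection on protected standard, since FAP nitriles can hydrolyze. Then try low activity, with and without the 5 minute stir, since its benefit is uncertain with this eluent and precursor. Your target needs about 18% decay-corrected yield over 90 minutes.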